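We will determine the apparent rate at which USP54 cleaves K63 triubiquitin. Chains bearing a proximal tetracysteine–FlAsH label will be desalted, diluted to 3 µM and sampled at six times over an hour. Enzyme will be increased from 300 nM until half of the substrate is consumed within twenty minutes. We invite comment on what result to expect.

The assay is tuned entirely on a dye-bearing substrate, with no dye-free reference. Whenever conditions are adjusted until a signal looks right, any inhibition by the detection system is absorbed into the adjustment.

I expect that you could obtain convincing curves, but at an inflated enzyme concentration, because FlAsH impairs USP54. Readers would take the enzyme to be weaker than it is. Binding of the arsenical to essential thiols is plausible but unproven, and desalting may not help, as it is unclear whether free or attached dye is at fault.

Please replace FlAsH with TAMRA–maleimide, even though this means new chains. Give the proximal ubiquitin a C-terminal tail with just one cysteine, label with 1.1 equivalents, and remove the excess after quenching. Establish the enzyme concentration with unlabeled chains, and compare the two substrates by Coomassie. If the labeled one lags, test tag alone and free dye separately before adding any more enzyme.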